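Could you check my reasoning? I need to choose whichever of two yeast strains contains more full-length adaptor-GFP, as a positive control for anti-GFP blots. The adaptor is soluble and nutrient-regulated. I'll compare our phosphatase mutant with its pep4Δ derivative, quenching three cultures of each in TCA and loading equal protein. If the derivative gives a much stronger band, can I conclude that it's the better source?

Most people would worry about proteolysis during extraction, but your TCA quench takes care of that. The subtler feature is that you're using a deletion with several possible consequences, which misleads whenever the whole outcome is assigned to one of them. Removing Pep4 can restore a soluble adaptor with no sign of vacuolar delivery, perhaps through nutrient signaling. Anyone naming the site of degradation would therefore need localization, free GFP and modification data.

You are asking only which extract holds more fusion. Direct and indirect rescue both supply protein that your antibody will recognize, whatever the adaptor's phosphorylation. Run the comparison as planned, and if the derivative consistently wins, use it for your control.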